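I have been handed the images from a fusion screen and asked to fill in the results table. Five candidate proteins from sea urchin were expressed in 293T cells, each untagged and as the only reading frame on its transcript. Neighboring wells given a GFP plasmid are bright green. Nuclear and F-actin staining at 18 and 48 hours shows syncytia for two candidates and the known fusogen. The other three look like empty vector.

I should enter two as fusogenic and three as showing no detectable fusion under these conditions. I would hold back those negatives if the coding sequences sat upstream of IRES-GFP, since that arrangement can conceal weak activity while the cells still glow. Here, though, each candidate had its transcript to itself and carried no tag, which is already the format I would use for a retest. Transfection worked, and the positive control shows that these cells can fuse. I will complete the table from the images I have.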